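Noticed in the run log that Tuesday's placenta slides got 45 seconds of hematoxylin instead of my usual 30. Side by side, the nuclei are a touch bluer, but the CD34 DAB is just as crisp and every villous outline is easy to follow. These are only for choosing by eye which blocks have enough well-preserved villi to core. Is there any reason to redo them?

No, there's no reason to redo them. The extra 15 seconds only deepened the counterstain, and with crisp CD34 and clear villous outlines, you can judge preservation just as well as usual. A heavier counterstain would matter if it hid weak DAB or shifted an automated color threshold, and neither applies to choosing these blocks by eye.

Go ahead with the selection. A few things will make the coring easier:

- Favor areas with intact trophoblast and distinct capillaries, away from infarcts, heavy perivillous fibrin and the chorionic and basal plates.
- Choose closely packed villi, since a core through mostly intervillous space leaves little tissue to score.
- Circle two or three candidate spots on each slide, so you have a spare if a core breaks.
- Match each slide to its block face and check that enough depth remains before punching.

Leave the 45 seconds recorded in the log and go back to 30 on the next run.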